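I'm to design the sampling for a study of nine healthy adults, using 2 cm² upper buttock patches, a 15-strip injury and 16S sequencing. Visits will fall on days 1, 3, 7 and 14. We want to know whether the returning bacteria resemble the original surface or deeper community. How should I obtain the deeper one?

I can only expose a lower layer by throwing away those above it. If the inhabitants are crowded near the top, there comes a point where going further just samples my own reagents.

The fresh wound would be convenient, but about 15 strips can already put buttock bacterial DNA below detection. I'd risk measuring every visit against contaminants and mistaking the gap for poor recovery.

So I need two depths, about 10 strips for the reference and 15 for the injury. Other groups get mixed results, so I'll check ours with qPCR at 0, 5, 10 and 15, keeping the deepest level that stays above air-exposed blanks. One buttock will supply separate 0-, 5- and 10-strip baselines, each swabbed once. The other will get four wounds, so that every visit has an unsampled patch.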